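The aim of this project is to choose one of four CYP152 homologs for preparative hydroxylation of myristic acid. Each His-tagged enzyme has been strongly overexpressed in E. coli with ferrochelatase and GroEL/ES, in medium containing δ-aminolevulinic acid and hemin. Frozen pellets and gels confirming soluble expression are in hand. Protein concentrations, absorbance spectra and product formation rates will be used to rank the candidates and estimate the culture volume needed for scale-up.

These measurements arise from a mixture of holoenzyme and heme-free apoprotein. Both bind nickel resin and count as protein, but only holoenzyme catalyzes the reaction. Even supplemented cultures can leave roughly half the enzyme empty, so immediate purification could make a good catalyst look poor and inflate the culture volume required. We will therefore load heme in the lysate before purifying.

1. Cells will be lysed in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and centrifuged.
2. Polyethylenimine will be added to 0.1% (v/v), and precipitated nucleic acids spun out.
3. Total supernatant protein will be measured, and an untreated aliquot reserved for parallel purification.
4. The remainder will receive the decisive treatment, a 16-hour incubation with hemin, where hemin (mg) = 0.02 × protein (mg/mL) × volume (mL). Following general practice, we will dissolve it freshly in dilute NaOH, add it dropwise, recheck the pH, and mix gently at 4 °C in darkness.
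5. After centrifugation, the supernatant will be loaded onto Ni-NTA, washed with 50 mM imidazole, and eluted with 250 mM.
6. Eluates will be desalted into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. Both columns remove excess hemin.
7. Occupancy will be calculated as moles of heme by pyridine hemochromagen divided by moles of enzyme by Bradford.
8. Because nonspecifically bound hemin inflates that ratio, we will confirm a Soret peak near 415-416 nm, bands near 536 and 571 nm, and a shift toward 390 nm with fatty acid.
9. Candidates will be ranked by turnover per heme, and culture requirements calculated from total activity recovered per liter.

We anticipate occupancy near 75% and about 1.5-fold more holoenzyme, with little gain for homologs already well loaded. A second incubation is unlikely to help. Evidence across homologs is sparse, the conditions may not be optimal, and unchanged activity per heme is not established, so each preparation will be checked against its untreated aliquot.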